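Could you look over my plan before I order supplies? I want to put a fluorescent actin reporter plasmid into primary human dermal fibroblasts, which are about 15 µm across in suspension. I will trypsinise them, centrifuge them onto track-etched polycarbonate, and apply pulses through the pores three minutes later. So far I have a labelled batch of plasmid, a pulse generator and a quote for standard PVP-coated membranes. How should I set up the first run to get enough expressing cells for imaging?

Settle the membrane surface before tuning anything else. Spinning brings cells to the pores, but three minutes may be too short for them to seal there. With INS-1 beta cells on that schedule, bare, PVP-coated and even fibronectin-coated polycarbonate deliver very little, while alumina delivers dramatically more, probably through faster adhesion. That knowledge comes from one cell line, and the fibronectin evidence is especially thin, so let your first run test it in fibroblasts.

1. Order 200 nm pores at about 0.6% porosity. Wider pores tend to kill more cells, and lower porosity reaches fewer. Pores per cell equal porosity fraction × (cell diameter / pore diameter)², so expect 0.006 × (15/0.2)², or about 34.
2. Have some membranes coated with about 12 nm of alumina by atomic layer deposition at 90 °C. This narrows the pores to about 176 nm. Run them as the positive control beside your PVP membranes.
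3. Spin about 2,700 cells/mm² down at 200g for one minute. Keep your three-minute delay on every surface, since extra attachment time could hide a difference.
4. Set each membrane on 0.2 mg/ml labelled plasmid in water, with electrodes 0.5 mm apart. Begin with two 40-second trains of 28 V, 200 µs pulses at 40 Hz. Include untreated cells and cells pulsed without plasmid.
5. Measure the label straight away. If uptake is poor, look for clumping on a spare membrane over about five hours before raising the voltage. If you need more than flat alumina gives, try alumina nanostraws with an alumina-coated floor.
6. Reseed a known number of cells, then measure expression and absolute cell count at 48 hours. Viability stains miss cells that have washed away. If counts fall only with plasmid, try less of it, accepting that more cells may remain untransfected.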